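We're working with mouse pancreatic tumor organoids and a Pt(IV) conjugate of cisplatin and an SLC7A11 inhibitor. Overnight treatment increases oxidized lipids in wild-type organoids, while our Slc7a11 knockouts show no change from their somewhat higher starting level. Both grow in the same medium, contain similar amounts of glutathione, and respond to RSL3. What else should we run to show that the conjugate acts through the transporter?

Your signal appears only after the conjugate enters cells, is reduced, and releases payloads that then act. Deleting Slc7a11 removes the target, but it also restricts cystine import, which can slow reduction. Either change could flatten the response, even with a higher baseline and a working RSL3 control. Normal glutathione does not clear you, because some Pt(IV) reduction relies on protein cysteines.

Put most of your effort into comparing exposure between genotypes. Harvest early, overnight and a day later. Quantify total platinum in washed, matrix-free organoids for uptake, then divide DNA-bound platinum by total platinum to estimate release. A lower ratio at comparable uptake points to impaired activation. Matching uptake and release would support transporter dependence.

Alongside this, run vehicle and equimolar conjugate, cisplatin, inhibitor, and cisplatin plus inhibitor. Cisplatin needs no reduction, so a knockout that responds to it but ignores the conjugate may be short of active drug.

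Findings differ across laboratories, and your compound may activate normally. Check that with these measurements before claiming more than an absent response.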